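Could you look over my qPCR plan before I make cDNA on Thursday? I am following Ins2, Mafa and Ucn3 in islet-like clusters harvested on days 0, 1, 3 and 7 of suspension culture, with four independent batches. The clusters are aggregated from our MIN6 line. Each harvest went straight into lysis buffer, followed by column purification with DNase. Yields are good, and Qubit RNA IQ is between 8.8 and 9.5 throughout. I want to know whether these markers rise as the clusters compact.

Go ahead on Thursday. An early time course like this would worry me if the clusters came from digested pancreas, where leftover acinar cells are the likely source of damaging RNase. Neonatal pig islet RNA from days 0 and 1 should be presumed degraded, with an RNA integrity number around 2 to 3. Limited evidence indicates that IQ can pass such RNA, so that material needs electrophoresis first.

Your clusters come from MIN6, a beta cell line. They have no acinar contamination, and you lysed them promptly, so there is no special reason to distrust the early harvests. The ordinary workflow fits.

1. Reverse transcribe equal RNA amounts from all four days together, including controls without reverse transcriptase.
2. Run efficiency-tested primers with technical replicates and no-template controls.
3. Confirm that two reference genes stay steady across days.
4. Calculate ΔΔCt against day 0, treating each batch as one biological replicate.

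Keep days 0 and 1 in the analysis. In your methods, say that quality was assessed by IQ, with integrity unconfirmed by electrophoresis.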